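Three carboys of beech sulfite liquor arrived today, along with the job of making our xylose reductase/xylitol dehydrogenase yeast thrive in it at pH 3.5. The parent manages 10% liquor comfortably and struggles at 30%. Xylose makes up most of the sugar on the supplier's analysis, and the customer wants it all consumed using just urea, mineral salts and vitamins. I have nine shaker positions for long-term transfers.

Six of my nine lines get 10 g/L yeast extract, so that they grow thick enough to reach the xylose. With everything on the customer's recipe, I'd risk selecting yeast that tolerate liquor yet halt before its main sugar. Every passage will begin at no more than OD600 0.1, forcing real adaptation. Some richly fed lines should later use xylose with urea and salts, and I'll find them by screening isolates in concentrated customer medium, putting xylose depletion and biomass ahead of lag. This isn't firmly established, so the three mineral lines will be my check.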